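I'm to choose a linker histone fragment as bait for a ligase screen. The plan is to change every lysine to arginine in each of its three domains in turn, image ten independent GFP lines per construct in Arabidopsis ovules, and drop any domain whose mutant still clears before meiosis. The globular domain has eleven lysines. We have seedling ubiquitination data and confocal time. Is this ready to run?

An odd insertion site shouldn't fool me, with ten lines per construct. What bothers me is discarding a region because many simultaneous changes did nothing. That assumes no change can undo another's effect, whereas a heavily altered protein may be lost for some new reason.

In this histone, a globular block mutant can clear on schedule although one of its substitutions, made alone, makes the protein persist. The extra arginines may destabilise it, but that is unproven. I could end up fishing with a tail and throwing away the domain I need.

So it isn't ready, because a negative block can't eliminate a domain. I'll rank the lysines from the seedling data and add the best candidates as inducible single mutants and one small set, with few globular changes. I'll also compare each mutant's brightness with wild type before clearance starts. The globular fragment stays on the bait list while those constructs are tested.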